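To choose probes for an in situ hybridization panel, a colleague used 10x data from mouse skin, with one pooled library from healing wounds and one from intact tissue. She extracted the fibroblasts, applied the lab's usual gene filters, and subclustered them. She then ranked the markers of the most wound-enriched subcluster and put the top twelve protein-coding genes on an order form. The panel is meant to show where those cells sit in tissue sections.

Hold the order until the subcluster and its markers have been checked. Wound status and library are identical in this design, and restricting markers to protein-coding genes offers little protection. Cmss1 and Cdk8 can climb across a whole library, help define a subcluster, and then rank among its best markers. Probes chosen that way may locate no distinct population.

Reopen the complete skin dataset and contrast the libraries within keratinocytes, endothelial cells, immune cells and fibroblasts. List genes that change more than twofold in the same direction in each. A coordinated inflammatory response may be genuine and should be kept, whereas scattered, unrelated genes are suspect.

Take those suspects, Cmss1, Cdk8, Gm42418 and Malat1 out of the variable features, then repeat scaling, PCA and clustering. Their counts remain, so screen them out of the probe shortlist as well.

These genes are implicated only by observation and may be harmless here. Compare both runs, and order probes if the wound population persists with coherent markers. Test the panel on independent animals.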